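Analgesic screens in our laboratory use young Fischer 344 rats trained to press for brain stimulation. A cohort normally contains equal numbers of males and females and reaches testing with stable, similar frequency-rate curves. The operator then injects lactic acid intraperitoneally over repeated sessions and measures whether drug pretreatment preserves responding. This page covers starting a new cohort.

The cohort includes Fischer 344 females, which can be about three times as acid-sensitive as males despite similar baselines.

1. Titrate upward within each sex, because findings vary between laboratories. Expect roughly 1.8% for females and 5.4% for males at 1 ml/kg.
2. Match partial reductions in maximal rate, because milder challenges flatter analgesics.
3. Do not give females 5.4%. Sparse evidence indicates that responding can nearly vanish without recovering in two weeks.
4. Verify original baselines before retesting, because daily differences mask carryover.
5. Analyze the sexes separately, because their concentrations differ.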